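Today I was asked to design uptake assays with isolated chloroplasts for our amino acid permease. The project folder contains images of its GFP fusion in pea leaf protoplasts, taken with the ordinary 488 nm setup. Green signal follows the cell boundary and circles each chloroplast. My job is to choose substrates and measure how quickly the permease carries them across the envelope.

I need to establish that those circles are GFP before ordering substrates. Chloroplasts can autofluoresce green at their edges, so neither the neat shape nor chlorophyll's red emission reassures me. I will book lifetime imaging and compare the circles, in the green channel, with plasma membrane GFP and chloroplast interiors. I expect about 2–3 ns from GFP and probably less from background. My fallback is spectral unmixing against GFP and unlabeled chloroplasts. Unless the circles carry GFP's signature, these pictures give me no reason to pursue envelope transport.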